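A completeness filter is intended to make unevenly sequenced genomes comparable, by retaining only positions called in almost all of them. Positions that vary fail most often, however, so the filter strips out real differences and makes the population look too uniform.

Counting cells on the far side of a porous membrane has a related weakness. During long migration assays, some cells cross, detach and sink, leaving only the firmly anchored ones to be counted. In both methods, being included requires a property that part of the target lacks.

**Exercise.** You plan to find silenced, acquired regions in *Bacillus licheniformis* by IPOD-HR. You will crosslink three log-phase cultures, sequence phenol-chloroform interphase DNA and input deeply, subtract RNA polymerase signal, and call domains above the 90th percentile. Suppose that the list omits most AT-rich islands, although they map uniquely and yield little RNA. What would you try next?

**Solution.** Here, being included requires collecting at the interphase, just as a position must pass the filter or a cell must hold on. Complexes that behave otherwise will read low, and silenced islands could be dismissed as unoccupied. There is no need to retrieve the discarded material, as one would the sunken cells, because depletion against input can itself be mapped.

Silencer-bound DNA can score negative, probably by partitioning elsewhere. Rok domains do so in *B. subtilis*, as do many AT-rich regions overlapping H-NS binding in *Vibrio cholerae*. The sign in your species has to be established, so look directly at the omitted islands. If they lie in troughs, relaxing to the 75th percentile won't recover them.

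Multiply the scores by −1, recalculate the threshold, and call stretches of at least 1,024 bp, retaining the positive class separately. Keep negative candidates that agree across cultures and show depletion in the interphase-versus-input track before polymerase is subtracted.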